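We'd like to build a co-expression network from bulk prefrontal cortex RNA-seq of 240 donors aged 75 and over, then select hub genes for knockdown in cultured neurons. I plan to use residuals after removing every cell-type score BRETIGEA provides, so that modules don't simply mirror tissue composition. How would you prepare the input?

Regress out five scores, omitting oligodendrocyte progenitors (OPCs). Their markers scarcely covary in old cortex (about 0.1, versus 0.4–0.8 for the rest), so removing that score cannot certify hubs as free of OPC effects. The omission's benefit to networks is unproven.

To reconsider, correlate each type's top 100 markers pairwise, then compare 100 estimates made from random 25-marker subsets of its top 250. Restore OPCs only if their median marker correlation reaches about 0.4, well beyond expression-matched random genes, and their estimates are as steady as the others.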